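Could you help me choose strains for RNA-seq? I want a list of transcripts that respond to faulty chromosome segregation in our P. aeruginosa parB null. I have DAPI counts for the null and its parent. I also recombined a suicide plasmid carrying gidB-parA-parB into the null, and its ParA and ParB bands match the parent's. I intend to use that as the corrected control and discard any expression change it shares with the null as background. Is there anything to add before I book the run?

Change the control first, because that filter could discard the very transcripts you want. Such integrants can keep producing anucleate cells and moving poorly despite convincing bands. This is thinly documented, so stain yours, but start making a true revertant now.

If your backbone carries sacB, select a second crossover on sucrose. Otherwise, reclone into one that does. Use PCR and sequencing to identify a colony with one wild-type locus and no leftover plasmid or null allele.

Next, grow all four strains in the medium and phase you will use for RNA. Score 5,000 or more revertant cells, since finding no empty ones in 5,000 only bounds their frequency below about 0.06% with 95% confidence. Check swimming, swarming, both proteins and ParB foci too.

If the revertant recovers, sequence its RNA alongside the parent's and the null's, and keep the changes that reverse. If it stays defective, look for another mutation before proceeding. Describe your final list as dependent on the repaired region, since ParA loss, neighboring genes or other ParB functions could contribute alongside missegregation.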